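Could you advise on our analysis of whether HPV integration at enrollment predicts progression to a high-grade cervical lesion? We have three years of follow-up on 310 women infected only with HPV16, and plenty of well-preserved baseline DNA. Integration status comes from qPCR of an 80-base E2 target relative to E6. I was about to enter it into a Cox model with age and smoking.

Remeasure integration before fitting anything. Breaks outside those 80 bases leave E2 signal untouched, so your comparison group probably includes women with integrants, which could hide a real association.

Retest baseline DNA with five 1–2 kb amplicons tiling the entire E1–L1 stretch, including both late genes. Using separate standard curves, express each as a ratio to a similarly long E6/E7 product. Count a woman as having evidence of integration if any tile is at or below 0.9, lowering that threshold if intact controls require it. Then model progression using those calls.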